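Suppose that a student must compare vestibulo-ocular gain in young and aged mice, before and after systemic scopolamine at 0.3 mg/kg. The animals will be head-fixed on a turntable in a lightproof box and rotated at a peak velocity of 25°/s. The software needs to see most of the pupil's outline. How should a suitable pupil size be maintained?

Begin by asking whether the experimental treatment occupies a target that the measurement also needs. Where it does, an ordinarily dependable aid loses its effect once treatment starts. Substitutes acting at that target meet the same obstacle, whereas an opposing pathway remains open to manipulation.

Pupil size is a contest between a muscarinic sphincter and an adrenergic dilator. Pilocarpine, the customary drop, stimulates the sphincter receptors that scopolamine blocks. Baselines would therefore track well, but the pupil would enlarge after injection, spoiling the second half of each pair. Carbachol would face the same blockade.

The solution is to weaken the dilator as well, by combining pilocarpine with brimonidine 0.2%/timolol 0.5%. Brimonidine is an alpha-2 agonist that reduces noradrenaline release. The pairing rests on experience in use, and the following schedule is only a starting point for a pilot. Apply 1–2 μL of brimonidine/timolol at injection and 1–2 μL of 1–2% pilocarpine five minutes afterwards, removing the excess each time. Record about fifteen minutes later. Keep the smallest dose that holds tracking, and use it at both ages and in every session, baseline included.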